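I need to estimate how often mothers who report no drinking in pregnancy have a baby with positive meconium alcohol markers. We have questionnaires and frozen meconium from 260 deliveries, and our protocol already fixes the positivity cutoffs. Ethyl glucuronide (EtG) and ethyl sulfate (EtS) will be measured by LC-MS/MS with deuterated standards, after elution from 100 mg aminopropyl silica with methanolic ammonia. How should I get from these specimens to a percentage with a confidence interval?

Change the elution first, because your percentage depends on classifying specimens correctly. Methanolic ammonia releases meconium interferences with the analytes, which can obscure small peaks or distort results near a cutoff. Switching to 5% formic acid in methanol still brings impurities off with EtG. You need ammonia in acetonitrile, followed by two strengths of acid. Make these solutions fresh, by volume.

1. Homogenize 200 mg meconium with deuterated standards in 0.5 mL methanol. Add 1 mL acetonitrile and centrifuge. Halving the acetonitrile can cost about half your recovery.
2. Condition the cartridge with 1 mL methanol, then 1 mL of 1% aqueous formic acid.
3. Load the supernatant, wash with 1 mL methanol to waste, and vacuum-dry for 3 minutes.
4. Collect EtS with 1 mL of 5:95 ammonium hydroxide (25% stock)/**acetonitrile**. This solvent leaves EtG and the interferences bound.
5. Remove the interferences with 1 mL of **1% formic acid in methanol**, then 1 mL methanol. Discard both and dry for 3 minutes. Keep the order, since EtG retention during this wash is established only after the ammonia step.
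6. Collect EtG in another vial with 1 mL of **3% formic acid in methanol**.
7. Evaporate each fraction under nitrogen at 50 °C. Pooling them wet creates ammonium formate, which suppresses the signal.
8. Combine the dry residues in 100 µL of 0.1% aqueous formic acid for injection.

Validation of this procedure is narrow, so first assay all fractions from spiked meconium. Weaken or shorten the acid wash if it contains EtG. Calculate the matrix effect as 100 × (B/A − 1), where B is the response of blank extract spiked after cleanup and A is the response in solvent. It can still exceed ±20%, so calibrate in meconium and confirm that your quantification limits lie below your cutoffs.

Finally, among mothers reporting no drinking, divide the number of positive specimens by the number with valid results. Report that percentage with a 95% Wilson interval, and state how many specimens could not be measured.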